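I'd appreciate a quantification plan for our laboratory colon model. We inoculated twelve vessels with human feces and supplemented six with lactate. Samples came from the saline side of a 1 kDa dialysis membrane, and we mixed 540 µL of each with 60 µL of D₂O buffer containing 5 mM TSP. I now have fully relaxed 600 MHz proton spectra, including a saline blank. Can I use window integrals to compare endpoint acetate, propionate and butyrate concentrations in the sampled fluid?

The standard approach is to integrate each peak against TSP, and its weakness is that any broad signal underneath gets counted too. This matters in centrifuged fecal water and Bligh–Dyer extracts, where residual macromolecules are the likely source of variable background at 1–5 ppm, even with sharp lines. Your samples, however, have crossed a 1 kDa membrane, which keeps macromolecules in the vessel. Ordinary integration is appropriate. Further filtration would add nothing, and local-minimum subtraction could shave off real signal.

1. Process all spectra with the same settings. Phase them, set TSP to 0 ppm, and apply your routine baseline adjustment. Look over an overlay for phasing faults or shifted peaks.
2. Select the acetate singlet near 1.92 ppm, the propionate triplet near 1.06 ppm, and the butyrate triplet near 0.90 ppm. Each represents three protons. Inspect the blank for contaminants at these positions.
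3. Integrate these signals and TSP with consistent limits that cover each whole multiplet. Where a neighbor such as valerate or isovalerate overlaps butyrate, fit the peaks instead.
4. Calculate the concentration in the tube as (metabolite area/TSP area) × (9/3) × 0.5 mM. The nine counts the protons of TSP, and 0.5 mM is its concentration after mixing. Your spectra are fully relaxed, so no saturation factor is needed.
5. Multiply by 600/540 to undo the dilution with buffer. This gives the concentration in the fluid you collected.
6. Compare the six supplemented vessels with the six controls, treating each vessel as one replicate. Welch's t test is suitable for independent vessels, while vessels matched by donor need a paired analysis. Give each difference with its confidence interval, and allow for testing three acids.

Report the values as dialysate concentrations, and state the sampling time and membrane cutoff in your methods.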